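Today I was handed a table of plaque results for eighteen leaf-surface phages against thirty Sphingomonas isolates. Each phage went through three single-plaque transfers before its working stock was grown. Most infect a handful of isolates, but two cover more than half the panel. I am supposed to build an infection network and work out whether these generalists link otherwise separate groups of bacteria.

Each row arises from plating a whole stock, so it records the hosts of every phage present. Three transfers can leave two unrelated specialists together, creating a false bridge in my network. Before modeling, I will sequence the assayed stocks, broadest first, inspect all well-covered de novo contigs, and look for distinct particle types by electron microscopy. If tails differ clearly, the longer tape measure gene provisionally belongs to the longer tail. Genome-specific PCR on plaques, with uninfected lawn controls, will test whether one phage reaches both groups. Until then, my nodes represent lysates.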